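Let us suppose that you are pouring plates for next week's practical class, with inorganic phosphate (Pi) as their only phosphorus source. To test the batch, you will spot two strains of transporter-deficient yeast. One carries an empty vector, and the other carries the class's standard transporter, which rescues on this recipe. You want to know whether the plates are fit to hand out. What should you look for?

You may remember that a blank spot can mislead us about an unknown protein. In the lone case of EgPT8, going by the look of the plates, cells fail on Pi alone but beat the vector when glycerol-3-phosphate is supplied too. So we try both media before declaring a candidate inactive.

Here, though, our transporter is already known to rescue on this recipe, and we are testing the plates. A second medium would tell us nothing about this batch. If the transporter strain grows and the vector strain does not, hand them out.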